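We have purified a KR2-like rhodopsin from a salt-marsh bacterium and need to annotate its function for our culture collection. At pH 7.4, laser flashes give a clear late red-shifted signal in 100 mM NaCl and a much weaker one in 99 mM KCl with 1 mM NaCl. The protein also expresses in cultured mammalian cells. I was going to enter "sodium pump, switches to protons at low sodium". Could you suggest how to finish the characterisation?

Hold that entry until you have tested potassium as a substrate. It supports weak pumping and a small late O signal in KR2. Evidence comes from that one pump, and laboratories disagree, so check your homologue directly.

1. Most importantly, record in 1 mM NaCl plus 99 mM N-methyl-D-glucamine chloride at matching pH and ionic strength. This non-transported cation reveals what the sodium does alone.
2. Attribute any additional signal in KCl to potassium, and confirm by raising potassium stepwise with sodium fixed.
3. Compare the three cation mixtures intracellularly by whole-cell voltage clamp. Fit two exponentials after light-off and compute the amplitude-weighted time constant, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should increase stationary current and reduce τ.
4. At low sodium, scan internal pH from 6 to 9 beside a known proton pump.

A weakened O signal cannot establish a switch to protons, because its size need not track transport. If current ignores pH, write "proton transport not demonstrated", since very high affinity transport could escape this test.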